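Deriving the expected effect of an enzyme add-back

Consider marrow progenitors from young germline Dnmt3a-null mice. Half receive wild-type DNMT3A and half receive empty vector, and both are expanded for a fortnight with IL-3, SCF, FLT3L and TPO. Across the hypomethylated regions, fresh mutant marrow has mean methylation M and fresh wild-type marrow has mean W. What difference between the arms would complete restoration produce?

A harvested control carries its starting methylation plus whatever it regained in culture, so C = M + f(W − M), with f the fraction regained. Complete restoration therefore gives W − C = (1 − f)(W − M).

The fraction f matters when cells retain functional DNMT3A, as R878H heterozygotes do, because they partly remethylate unaided. These donors have no DNMT3A, so f is near zero and C is approximately M. The expected difference is simply W − M. Size the experiment in the ordinary way, without inflation, and compare the arms at harvest.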